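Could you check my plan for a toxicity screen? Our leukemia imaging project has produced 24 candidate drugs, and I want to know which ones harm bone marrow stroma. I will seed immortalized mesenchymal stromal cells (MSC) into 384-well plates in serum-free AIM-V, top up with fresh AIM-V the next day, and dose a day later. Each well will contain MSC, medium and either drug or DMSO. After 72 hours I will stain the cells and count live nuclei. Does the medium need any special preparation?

Fresh AIM-V is fine for this screen. Medium preparation matters when primary leukemia cells are added to an MSC monolayer in fresh serum-free medium, because the layer can then detach and form clumps that software cannot count. For those cocultures, you would suspend the leukemia cells in medium conditioned on MSC for three days. Your wells receive no leukemia cells, and stroma-only layers stay intact under these conditions, so you can proceed as planned.

1. Titrate the seeding density to find one that gives an even layer with separable nuclei on the final day.
2. Wash the MSC to remove growth medium, and seed them in fresh AIM-V, for example in 30 µL per well.
3. The next day, gently add 15 µL of fresh AIM-V. Matching the final volume of your leukemia assay will make the results easier to compare.
4. After another 24 hours, check that the layers are even. Add a dilution series of each drug in minimal volume, using replicate wells and the same DMSO concentration throughout. Include vehicle wells and a known cytotoxic control on every plate.
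5. After 72 hours, stain and image all wells with the same settings. Check the segmentation by eye in some vehicle and high-dose wells.
6. Calculate relative cell number as 100 × the live count in a treated well ÷ the mean live count in that plate's vehicle wells.
7. Fit concentration-response curves. Report a half-maximal concentration only where the tested range supports one, and repeat the screen with an independent culture.

If the vehicle wells are intact and counts fall with increasing dose, read that as a drug effect on the stroma. A lower count can reflect death, slower growth or loss of adhesion, so use the images and a dead-cell stain to help distinguish them.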